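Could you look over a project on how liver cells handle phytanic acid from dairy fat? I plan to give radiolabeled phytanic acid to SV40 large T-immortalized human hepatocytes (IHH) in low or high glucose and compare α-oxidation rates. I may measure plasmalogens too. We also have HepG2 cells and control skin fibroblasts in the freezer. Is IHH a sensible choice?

First stain your IHH cells for peroxisomal thiolase and catalase, with HepG2 alongside. Despite punctate catalase and normal β-oxidation, IHH can lack PEX7, the import receptor for thiolase and certain other enzymes, leaving α-oxidation and plasmalogens markedly deficient. Only one IHH-A5 stock is known to be affected, so yours may be fine.

For plasmalogens, measure either line against control fibroblasts beforehand, because HepG2 can have almost none too.

If both stains are punctate, confirm α-oxidation and proceed. If only thiolase is diffuse, run your α-oxidation comparison in HepG2.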